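A dissected lymph node comes wrapped in a capsule, with stubs of vessels attached. Bacteria can lodge in these wrappings without entering the immune tissue. Grind up the node and culture it, and their colonies are scored as successful entries.

Ocean chemists face similar trouble when measuring selenium inside plankton. Selenite from the growth medium clings to the cells through saline washes and joins the internal tally. In each case, the instrument receives the target together with its surroundings and cannot tell them apart.

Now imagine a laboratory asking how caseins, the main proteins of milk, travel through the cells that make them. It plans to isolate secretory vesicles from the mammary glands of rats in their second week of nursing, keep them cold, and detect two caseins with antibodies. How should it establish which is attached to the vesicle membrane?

Here the geometry is reversed: the wrapping is the target, and its clumped contents are the intruders. The error runs the same way, however, since leftover cargo will be scored as attached.

The customary cleaning agent, carbonate at pH 11.2, leaves some cargo even when reinforced with membrane-opening saponin, the reducing agent DTT and 1 M potassium chloride. Nobody is sure why, but part of it even follows membranes floated through sucrose.

Qualitative evidence favours a milder mixture that takes casein clusters apart. Give the vesicles 30 minutes at 4°C with 0.1% saponin in pH 7.4 buffer containing 20 mM EDTA, 150 mM sodium chloride, 5 mM DTT and 0.3% Tween 20. Then collect, wash and float the membranes, checking that a known soluble protein has left. Expect β-casein to clear, while a portion of αs1-casein stays with the membrane.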